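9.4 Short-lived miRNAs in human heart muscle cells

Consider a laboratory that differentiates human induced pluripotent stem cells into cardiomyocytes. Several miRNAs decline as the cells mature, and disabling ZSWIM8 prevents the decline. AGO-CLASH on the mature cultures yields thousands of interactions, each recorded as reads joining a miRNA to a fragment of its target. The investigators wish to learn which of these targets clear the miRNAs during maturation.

Most people would first test the partners with the greatest number of reads. In mammals, however, a degradation trigger may fall almost anywhere in that order. Read number depends on how much target is present, how well it binds and how easily it ligates. Degradation usually depends on something else, namely pairing with the miRNA's 3′ region that is extensive enough to alter the shape of AGO. Reads should therefore admit a site to consideration, without any demanding cutoff.

Begin by widening each peak some 10 nucleotides on its upstream side and predicting its duplex. Confine the search to 5′ UTRs, 3′ UTRs and noncoding RNAs, nuclear ones included. Three structural conditions then apply. The seed match must be perfect (6mer, 7mer-A1, 7mer-m8 or 8mer), any mismatched stretch following it must span seven nucleotides or fewer, and the terminal 13 nucleotides of the miRNA must form at least six uninterrupted pairs. In addition, the seed match and the 3′-pairing segment must each score above zero in vertebrate phyloP.

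Priority among the survivors comes from one number, the minimum free energy of the target paired with the miRNA's 3′ region in isolation. RNAhybrid can calculate it, and the most negative value ranks first. Because laboratories have had uneven success, verify that established triggers score well in your data, remembering that they inspired the rules.

Carry forward about three sites per miRNA, using cultures that express them and show ZSWIM8-dependent turnover. A CRISPR interference hit requires two guides that each raise the miRNA but not the passenger strand. Proof requires deleting the genomic site and comparing cells with and without ZSWIM8. Remaining sensitivity to ZSWIM8 suggests a further trigger, whose effect may emerge only in a double deletion.

Only a small minority of candidates should be expected to validate. When none does, examine redundancy, knockdown efficiency and cell type before relaxing the criteria to admit unconserved or less extensively paired sites.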